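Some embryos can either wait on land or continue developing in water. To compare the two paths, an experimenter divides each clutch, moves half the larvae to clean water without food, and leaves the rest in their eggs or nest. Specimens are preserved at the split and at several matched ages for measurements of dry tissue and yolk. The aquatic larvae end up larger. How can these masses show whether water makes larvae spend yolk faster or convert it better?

Begin with where mass comes from. A larva that loses dry yolk mass Y at efficiency E builds tissue EY. In water, it can also swallow microbes and debris, filling its gut within two days while siblings on land stay packed with yolk. Let I be the mass this adds, as new tissue or undigested contents. The measured gain is then G = EY + I.

Writing f = I/G gives G(1 − f) = EY, so apparent efficiency is G/Y = E/(1 − f). If f were 0.2, the estimate would be 25% too high. Raising E, Y or I enlarges the larva, so size cannot separate them.

You therefore need independent evidence that I is negligible. Examine both groups from below under a dissecting microscope, opening opaque bellies, and score yolk, foreign material and feces separately. Calculate G/Y per clutch and treatment, excluding gut contents, only for ages before ingestion begins. Emptying guts later leaves food-built tissue behind.

Evidence for such feeding is qualitative, and f is unknown. If the size gap appears only after foreign material, report both yolk use and feeding as possible causes.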